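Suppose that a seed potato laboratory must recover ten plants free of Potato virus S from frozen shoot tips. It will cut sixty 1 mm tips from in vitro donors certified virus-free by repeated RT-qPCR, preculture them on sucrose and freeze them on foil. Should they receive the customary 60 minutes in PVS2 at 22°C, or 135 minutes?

The choice is between sparing tissue and destroying most of it. Where tissue holds a mixture of wanted and unwanted cells, gentle conditions probably let both through. Hence tips infected with virus S tend to stay infected after ordinary exposures, and curing them by freezing alone calls for about 135 minutes, with regrowth falling to 3–5%.

The argument requires infected cells, and these donors supply none. Longer exposure would remove nothing, while reducing sixty tips to perhaps two or three shoots.

The laboratory should use 60 minutes, thaw in 1.2 M sucrose prewarmed to 40°C, and recover the tips as usual. About half should regrow, comfortably exceeding the ten required.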